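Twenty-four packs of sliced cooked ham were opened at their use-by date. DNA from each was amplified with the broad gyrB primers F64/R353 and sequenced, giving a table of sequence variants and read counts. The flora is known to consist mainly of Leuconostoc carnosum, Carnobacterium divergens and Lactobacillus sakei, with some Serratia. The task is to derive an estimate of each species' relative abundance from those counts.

Start with what the primers copy. In Firmicutes they amplify gyrB and its paralogue parE, so species i produces T_i = G_i + P_i reads. Define its parE share as f_i = P_i / T_i. Counting gyrB alone then retains G_i = (1 − f_i)T_i.

If every species had the same f, that factor would cancel on normalising. However, f is about 0.7–0.95 for Carnobacterium, 0.6–0.9 for Leuconostoc, 0.3 for L. sakei and zero for Serratia. Their counts therefore shrink by 1 / (1 − f), or roughly 3–20, 2.5–10, 1.4 and 1 times. The profile tilts towards L. sakei and Serratia.

To remove that factor, assign variants against references containing both genes, labelled by species, and calculate within each pack:

Abundance_i = (G_i + P_i) / Σ_j (G_j + P_j).

Do not divide by two. The genes amplify unequally, and in practice their sum does not generally overstate these species. Algebra cannot guarantee that T tracks cell numbers, and validation is limited, so treat the estimates as semiquantitative and check them with a mock community and qPCR.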